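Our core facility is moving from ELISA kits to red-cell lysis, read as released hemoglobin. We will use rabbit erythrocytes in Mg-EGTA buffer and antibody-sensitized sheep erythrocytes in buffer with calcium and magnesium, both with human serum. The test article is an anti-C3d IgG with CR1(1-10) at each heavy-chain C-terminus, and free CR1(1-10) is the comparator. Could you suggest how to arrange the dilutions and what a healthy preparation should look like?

Your two cell types need different expectations. Rabbit cells report the alternative pathway, where this fusion should be roughly 6 to 12 times as potent as the free fragment per mole. The likely reason is that its linked CR1 units engage adjacent C3b molecules. Sheep cells report the classical pathway, whose C4b-based convertases give little beyond the twofold benefit of having two units. Changing the readout to lysis does not remove this difference.

For each cell type, put both proteins on one plate at the same serum dilution. Center the fusion series about ninefold below the comparator's midpoint for rabbit cells and twofold below it for sheep cells, and cover both plateaus. Divide the comparator's molar IC50 by the fusion's.

Provisionally accept 4 to 15 with rabbit cells and 1 to 3 with sheep cells. These windows are judgments, so refine them with verified material on your instrument. A twofold advantage in both assays may look reassuring, but it suggests that a CR1 arm has been lost. Check such a preparation for clipping.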